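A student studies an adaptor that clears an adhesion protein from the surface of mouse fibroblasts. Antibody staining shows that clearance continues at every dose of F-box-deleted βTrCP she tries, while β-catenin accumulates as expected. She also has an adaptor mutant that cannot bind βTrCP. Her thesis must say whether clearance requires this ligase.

**Which experiment decides the matter?** Knock out both βTrCP paralogs, then restore each separately, since they may not substitute for each other. Divide staining without adaptor by staining with it. Dependence means this ratio approaches one in the knockout and recovers on add-back.

**Why are her present data insufficient?** The truncated protein can miss a dependent target at all tested doses while still protecting a control.

**How should she use the mutant?** Compare it with wild type in every line. Their difference should disappear without βTrCP, unless the mutation disturbs other interactions too.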